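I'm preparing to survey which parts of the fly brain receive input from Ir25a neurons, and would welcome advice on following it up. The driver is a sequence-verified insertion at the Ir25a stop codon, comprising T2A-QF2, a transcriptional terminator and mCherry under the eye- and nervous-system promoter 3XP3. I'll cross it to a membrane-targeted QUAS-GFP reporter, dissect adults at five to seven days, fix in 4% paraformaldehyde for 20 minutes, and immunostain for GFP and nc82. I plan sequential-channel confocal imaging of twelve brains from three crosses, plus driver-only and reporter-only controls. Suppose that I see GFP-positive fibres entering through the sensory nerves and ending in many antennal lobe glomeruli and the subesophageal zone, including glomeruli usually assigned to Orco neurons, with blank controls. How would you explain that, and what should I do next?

T2A ties QF2 production to translation of Ir25a, so GFP should mark cells expressing the native gene. The neighbouring 3XP3 cassette deserves a thought, but it sits beyond the terminator and makes mCherry, which cannot activate QUAS. Sequential imaging and the blank driver-only control exclude its fluorescence as the source of your signal. To mislead you, it would have to switch on Ir25a transcription in extra olfactory neurons. Stray 3XP3 activity would be expected mainly in the visual system or glia, which fits poorly with sensory axons ending in defined glomeruli.

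The likely explanation is that Ir25a is broadly expressed in chemosensory neurons, including many Orco neurons, with the subesophageal fibres coming largely from taste organs. Next, identify the glomeruli against nc82 and score them across your twelve brains. Then co-stain antennae and palps for Ir25a and Orco to establish co-expression in individual cells, and record from the corresponding sensilla in Ir25a mutants and controls to learn what it contributes to their odour responses.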